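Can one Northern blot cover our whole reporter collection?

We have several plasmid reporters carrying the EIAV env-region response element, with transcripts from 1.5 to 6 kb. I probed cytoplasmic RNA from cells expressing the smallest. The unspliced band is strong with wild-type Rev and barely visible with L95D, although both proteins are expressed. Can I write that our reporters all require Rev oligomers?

A cytoplasmic band depends on Rev first reaching nuclear RNA. L95D impairs nuclear localization as well as oligomerization, so your blot cannot establish the requirement even for that reporter.

Rerun it with an SV40 nuclear localization signal on L95D's C-terminus, checking localization by staining. Expect incomplete rescue. A returning band suggests tolerance of poor oligomerization. You could also use E109K, which localizes properly but retains some self-association.

Blot each reporter beside wild-type, no-Rev and short-transcript controls. Dependence generally rises with length, so your smallest RNA cannot speak for your largest.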